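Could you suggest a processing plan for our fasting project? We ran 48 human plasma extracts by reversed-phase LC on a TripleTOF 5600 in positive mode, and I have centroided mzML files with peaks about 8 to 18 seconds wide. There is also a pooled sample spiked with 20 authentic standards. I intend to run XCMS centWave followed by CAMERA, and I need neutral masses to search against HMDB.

Turn off centWave's prefilter first. Its default, `c(3, 100)`, requires three scans with intensity of at least 100. On centroided TripleTOF data, this can remove most adducts and fragments while sparing most protonated ions. The table looks healthy, but CAMERA needs two related ions to infer a mass.

1. List your standards' co-eluting adducts and fragments from the raw spectra, including weak compounds and early eluters.
2. Start with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Allow for slower processing and perhaps two to three times as many features.
3. Tighten the prefilter and `snthresh` only while your listed ions survive.
4. Run `groupFWHM`, then annotate with and without `groupCorr`. Lower the correlation cutoff if known pairs separate, since real adducts can differ in shape.
5. Count correct neutral masses, and retain unannotated features as tentative [M+H]+ candidates.

The evidence for these settings is narrow, so process your spiked pool with the prefilter both on and off.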